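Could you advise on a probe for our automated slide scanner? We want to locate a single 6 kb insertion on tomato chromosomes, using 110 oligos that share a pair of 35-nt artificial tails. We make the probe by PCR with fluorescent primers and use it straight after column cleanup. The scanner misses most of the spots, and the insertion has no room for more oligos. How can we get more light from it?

Most people would add two labelled secondary oligos, one per tail. However, both PCR strands hybridize, presenting four different tails, so half would remain bare. Order four secondaries: both tail sequences, omitting the 2 nt bordering the genomic segment, and both reverse complements. Put your primers' dye on both ends of each. Denature all four with the probe and hybridize overnight at 37°C. Although they can anneal together, expect brighter spots, with at most five dyes per strand instead of three. Your setup needs validating, so scan two against four using identical settings.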